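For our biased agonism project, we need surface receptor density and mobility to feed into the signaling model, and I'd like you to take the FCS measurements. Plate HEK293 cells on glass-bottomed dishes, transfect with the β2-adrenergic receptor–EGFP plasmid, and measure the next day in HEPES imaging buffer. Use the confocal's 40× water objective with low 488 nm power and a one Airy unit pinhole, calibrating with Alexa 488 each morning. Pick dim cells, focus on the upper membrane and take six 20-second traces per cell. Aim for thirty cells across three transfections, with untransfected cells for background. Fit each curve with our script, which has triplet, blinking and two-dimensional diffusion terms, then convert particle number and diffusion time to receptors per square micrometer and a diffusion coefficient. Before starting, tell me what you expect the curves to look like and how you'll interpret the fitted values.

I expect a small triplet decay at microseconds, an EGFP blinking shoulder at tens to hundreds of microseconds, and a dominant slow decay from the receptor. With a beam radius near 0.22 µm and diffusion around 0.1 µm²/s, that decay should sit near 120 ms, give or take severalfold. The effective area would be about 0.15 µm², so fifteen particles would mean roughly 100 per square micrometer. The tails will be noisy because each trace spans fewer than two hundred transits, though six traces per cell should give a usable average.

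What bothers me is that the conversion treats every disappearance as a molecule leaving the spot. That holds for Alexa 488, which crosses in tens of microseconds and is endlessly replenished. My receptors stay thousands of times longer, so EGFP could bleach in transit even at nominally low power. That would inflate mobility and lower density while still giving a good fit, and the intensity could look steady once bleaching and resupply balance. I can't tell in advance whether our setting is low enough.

The script also names each decay without testing its origin. Could something other than blinking end up in that term? The focus reaches about a micrometer into the cytoplasm, where freshly transfected cells are making and trafficking tagged receptor. With only one diffusion term available, any faster-moving internal material could be fitted as blinking and still counted toward surface density. Untransfected cells wouldn't expose this, and I can't predict the size or speed of that pool. However, transit times depend on the observation volume, whereas blinking times should barely do so.

On the first dish, I'll lower the power until the fitted values stop changing, to settle the bleaching question, then record several cells at one and two Airy units. If the intermediate decay slows with the wider pinhole, I'll fit all thirty cells with microsecond photophysics, fast three-dimensional diffusion and slow membrane diffusion. Only the slow component will supply surface mobility and density, assuming equal brightness. The blinking label stays only if that decay time holds steady.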